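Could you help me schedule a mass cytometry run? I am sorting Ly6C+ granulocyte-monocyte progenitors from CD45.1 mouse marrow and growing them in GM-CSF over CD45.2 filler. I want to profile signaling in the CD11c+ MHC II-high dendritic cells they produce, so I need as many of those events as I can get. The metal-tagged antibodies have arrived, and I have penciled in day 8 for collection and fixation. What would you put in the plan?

Move collection to the third week, provisionally days 16–21. Ly6C+ granulocyte-monocyte progenitors are slow to make dendritic cells, with output peaking after week two. Day 8 suits monocyte-dendritic cell progenitors, and slipping to day 10 will not close the gap.

Seed 500–1,000 progenitors with 50,000 filler cells per well in 24-well plates, and exchange half the GM-CSF medium every three to four days. Before spending your metal-tagged antibodies, count spare wells by ordinary flow cytometry on days 7, 14, 17 and 21. The timing comes from one laboratory and needs confirming in your medium. Pick the day when live cells × donor fraction × dendritic cell fraction among donor cells is greatest. Do not be discouraged by a sparse first week.

On that day, pipette off the loose cells gently. Gate on viable CD45.1+ CD11c+ MHC II-high events, excluding macrophage-like cells and MHC II-intermediate precursors. Most should carry CD32b, provided your CD16/32 block does not mask it. Keep CD45.1 in the panel, because older filler-derived dendritic cells can express CD32b too.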